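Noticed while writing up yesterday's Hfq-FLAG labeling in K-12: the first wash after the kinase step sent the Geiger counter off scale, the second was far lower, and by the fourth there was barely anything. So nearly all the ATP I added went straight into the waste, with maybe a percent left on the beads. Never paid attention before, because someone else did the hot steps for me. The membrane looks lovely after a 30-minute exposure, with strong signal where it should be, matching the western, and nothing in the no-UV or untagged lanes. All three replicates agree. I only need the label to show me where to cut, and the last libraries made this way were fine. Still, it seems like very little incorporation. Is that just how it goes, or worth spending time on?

That's just how it goes, and it isn't worth spending time on. The beads carry only a tiny amount of crosslinked RNA, so ATP is normally in large excess over the available 5' ends, and most of it ends up in the first wash even when the kinase works well. Something like a percent staying behind is unremarkable, and a Geiger reading that went off scale gives only a rough estimate anyway.

The steep drop over four washes shows that the free ATP is coming off as it should. What matters is the membrane, and I have strong signal in 30 minutes, at the position matching the western, with clean no-UV and untagged lanes in three agreeing replicates. That is all I need to place the cut, and the previous libraries show the procedure works.

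I'll keep the labeling as it is, cut the same region as last time and carry on with the libraries. For the write-up, I'll record the ATP amount and reference date, the exposure time and the approximate bead reading at a fixed distance, which will give me a baseline if a future run looks weak. Now that I'm doing the hot steps myself, I'll also remember that the reaction supernatant and first wash hold nearly all the activity, so they go straight into shielded liquid waste and get logged accordingly.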